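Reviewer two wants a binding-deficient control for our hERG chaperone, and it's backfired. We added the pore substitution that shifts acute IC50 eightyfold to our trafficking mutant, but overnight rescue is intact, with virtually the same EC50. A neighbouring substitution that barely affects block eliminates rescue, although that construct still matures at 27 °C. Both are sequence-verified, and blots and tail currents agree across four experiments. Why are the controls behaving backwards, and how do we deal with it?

Most likely, block and rescue depend on different contacts. Acute IC50 reports on the mature, gating channel, whereas a chaperone acts on a folding intermediate in the ER. Your pore mutant is therefore block-deficient, but not necessarily binding-deficient.

The neighbour may remove a contact needed for rescue, or add a folding defect that the compound can't overcome. Maturation at 27 °C doesn't separate these, because cooling rescues by a different route. An indirect mechanism also remains possible.

- Test a structurally unrelated chaperone, such as E-4031 at 5 to 10 µM overnight, on both constructs and the parent. Preserved rescue of the neighbour suggests a compound-specific contact, while failure is ambiguous. Read out the 155 kDa band to avoid residual block.
- If the eightyfold shift came from a wild-type background, confirm it in the double mutant after 27 °C rescue.
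- Compare a few analogues for block and rescue. Different rank orders support different binding requirements.
- If the reviewer insists on binding evidence, try competitive photoaffinity labelling of the immature band. Dofetilide displacement only reports on the conventional pore site.

I'd report both mutants, explain that block and rescue are genetically separable, and add an inactive analogue as a specificity control. Call the neighbour rescue-deficient, and describe direct binding as your proposed mechanism unless you measure it.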